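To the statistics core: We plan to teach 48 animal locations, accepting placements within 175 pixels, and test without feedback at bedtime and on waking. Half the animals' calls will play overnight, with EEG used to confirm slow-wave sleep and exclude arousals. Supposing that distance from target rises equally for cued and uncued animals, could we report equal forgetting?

Most reviewers would ask whether the calls woke people, but your EEG covers that. We would look instead at the gap between what is taught and what counts as learned. A generous pass mark leaves people with lasting personal offsets, which an uninformative prompt probably maintains along with the memory.

An animal remembered 150 pixels from its target could wander 40 pixels sideways overnight and add only about 5 to its error. If the calls prevent such wandering, your two conditions could look alike despite unequal forgetting.

Please save the coordinates, and preregister the distance from each bedtime placement to its morning placement as your stability measure, with target error as secondary. We will drop probable bedtime guesses and balance the sets on initial error. With conditions pooled, the new distance should average less than morning error for most sleepers; failing that, we will keep error primary. Otherwise we will test whether cued animals move less, and report both scores.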